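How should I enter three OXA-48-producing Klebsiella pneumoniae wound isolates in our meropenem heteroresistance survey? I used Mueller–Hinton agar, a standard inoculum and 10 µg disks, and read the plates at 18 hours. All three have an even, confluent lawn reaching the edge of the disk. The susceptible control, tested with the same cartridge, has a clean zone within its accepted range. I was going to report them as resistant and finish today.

The usual practice is to read once after overnight incubation, and its weakness is that a clear zone can conceal survivors that have not yet formed visible colonies. With OXA-48-like producers, these may take 40 hours to show. An isolate with a clean overnight zone is therefore undetermined and goes back into the incubator with its control.

Your lawns, however, reach the disk. There is no zone in which a late colony could emerge, and further incubation cannot undo growth that is already there. Your overnight reading is sufficient, so proceed as you intended.

1. Confirm that each culture is pure and correctly identified, and that each disk lies flat against the agar, as you would for any disk test.
2. Record the control diameter. Its being in range supports the potency of the cartridge and the validity of the run.
3. Record each isolate as having no zone. By convention, this is entered as 6 mm, the diameter of the disk itself.
4. Report all three as meropenem resistant, and state that the reading was made at 18 hours.
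5. In the survey, enter "resistant, no zone". Do not count them as screen-positive, which requires discrete colonies within a zone, or as screen-negative, which requires a zone that stays clear.
6. List the OXA-48 result separately, since carbapenemase status and the disk result answer different questions.
7. Complete your normal notification and storage procedures, and dispose of the plates as usual.

These plates cannot tell you how high the resistance is, or whether some cells tolerate more meropenem than others. If you later need those answers, measure the minimum inhibitory concentration for the first and perform population analysis profiling for the second. Neither is needed for the entry you are making, and you can finish today.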